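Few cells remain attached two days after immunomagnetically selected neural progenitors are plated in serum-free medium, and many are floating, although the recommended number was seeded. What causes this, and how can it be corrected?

The likeliest cause is inadequate coating, because serum-free medium supplies few attachment proteins. Test the floating cells with trypan blue first: live cells or bright spheres indicate an adhesion problem, whereas dead single cells point towards isolation damage or the medium.

1. For poor adhesion, coat with poly-L-ornithine at 15 to 50 µg/ml, rinse three times, then add laminin at 10 µg/ml for two hours at 37°C. Thaw laminin cold and never let the coated surface dry.
2. If cells were damaged during isolation, shorten digestion, include DNase, triturate gently and plate promptly. Aim for over 85% viability, and seed by the live count after selection, trying 50,000 to 100,000 cells per square centimetre.
3. If cells attach and then die, check the supplements and growth factors. Use N2 or B27 with fresh FGF2 at 20 ng/ml, plus EGF where appropriate, replenishing FGF2 daily. Spin cells out of the separation buffer, since any EDTA also hinders attachment.

Next time, compare old and fresh coatings at two densities, leave the plates undisturbed overnight and feed by half changes. Include a plastic well if you normally use glass, which often needs acid washing.

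Live floaters can be collected, gently dissociated and replated on fresh laminin. If they still won't attach, try fibronectin or dilute basement membrane matrix, or expand them as neurospheres first.

If you selected with A2B5 from embryonic rat cortex, expect losses: most selected cells are neurons, which adhere weakly and survive poorly in progenitor medium. Stain a fresh aliquot for beta III tubulin, seed by the negative count and discard the floaters.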